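When can I trust a borrowed timetable? I've been reading about Bacillus subtilis, whose stress response rises within minutes under the energy poison CCCP. Under mycophenolic acid it takes hours, probably because that drug acts indirectly, so the CCCP schedule misses most of it. Until enough time passes, slow looks like absent.

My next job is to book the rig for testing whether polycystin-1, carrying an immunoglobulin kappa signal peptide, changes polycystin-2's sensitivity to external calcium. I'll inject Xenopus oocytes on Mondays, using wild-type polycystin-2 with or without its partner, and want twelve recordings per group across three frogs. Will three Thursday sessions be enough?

Thursday is day 3, an interval inherited from quicker channels, and a slower one would be scored as dead. Those channels are my CCCP, and polycystin-2 is my mycophenolic acid, although its lag may instead reflect gradual surface accumulation. With polycystin-2 alone I'd be measuring calcium's effect on background, however many cells I recorded.

The timing has to be looked up: 90 ng gives nothing detectable on days 3–5 but measurable current on day 7. I can't rescue Thursdays with the active F604P mutant, because this partner lowers its inward current while roughly doubling wild-type current. I'll inject 90 ng, keep spares and water-injected controls, and book the following Mondays, starting each recording without added calcium.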